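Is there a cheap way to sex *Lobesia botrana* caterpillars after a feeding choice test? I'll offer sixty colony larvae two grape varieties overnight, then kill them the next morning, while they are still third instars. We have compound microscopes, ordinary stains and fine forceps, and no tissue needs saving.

Best answer: The standard method detects the W chromatin body of females and infers males from its absence. Any such inference is vulnerable if the marker disappears with age, and this one can. It is tiny or absent in fifth-instar *L. botrana* females and fragmented in adults, which is why late larvae are better sexed by their gonads.

The disappearance, though, occurs in highly polyploid nuclei, which your animals won't yet have developed. Third instars have oval nuclei of lower ploidy, with a clear body in females.

So use the ordinary procedure. Remove the Malpighian tubules, fix briefly in Carnoy, and stain with 1.5% lactic acetic orcein. Read many nuclei alongside the usual same-stage controls, scoring a consistent body as female and its absence as male.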